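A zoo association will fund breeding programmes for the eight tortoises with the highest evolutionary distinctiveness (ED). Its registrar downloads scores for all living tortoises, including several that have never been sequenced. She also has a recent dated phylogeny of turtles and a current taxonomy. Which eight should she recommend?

**1. Most people would sort the column and take eight. What does that overlook?**

Species missing from the original tree received imputed scores. Values calculated on an incomplete tree can remain sound, but expect genus or family averages to overshoot by about two fifths, and sharing relatives' ED to undershoot by up to half. Hybrid methods can be right on average yet inflate particular groups.

**2. How can she make the scores comparable?**

She should fix the molecular topology, constrain missing species to their genus or family, and sample complete dated trees of all turtles. On each, ED = Σ(L/n), summing each root-to-tip branch's length divided by its number of descendant species. She then ranks the medians and extracts the tortoises. Evidence on these biases is mixed, so she should plot old against new scores by method.

**3. What if she cannot recalculate?**

She should rank tree-derived scores and judge the others independently. A split from the closest living relative older than the cutoff ED supports admission. Species lacking evidence either way remain unresolved.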